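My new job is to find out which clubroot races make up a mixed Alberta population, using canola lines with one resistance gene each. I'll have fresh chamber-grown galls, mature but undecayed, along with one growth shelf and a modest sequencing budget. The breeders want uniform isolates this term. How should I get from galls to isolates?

I have to split a mixture into pieces small enough to be uniform yet large enough to survive. My instinct is that only a piece containing one individual can be uniform. But where organisms multiply inside separate little chambers, a chamber may be filled mostly by one family, and much of the sorting is already done.

The chambers here are root cells, each holding thousands of spores. If I rejected them as too mixed, I'd be left with single spores and more than 85% of my pots would typically stay healthy. In fact, one intact, washed cell usually establishes and gives a nearly pure isolate. One genotype probably dominates it, though that is an inference.

I'll save parental tissue, then digest chopped gall for 90 minutes with 1% cellulase and 0.5% pectolyase in protoplast buffer. I'll choose sharply outlined cells without leaks or internal boundaries, and move each through water drops until I see no loose spores. Each cell, broken gently with beads, gets one pot of three six-day-old seedlings. Five weeks later I'll screen markers and confirm by sequencing, accepting about 1% mixed SNPs or less. Since one gall can hold several races, I'll put several verified isolates per gall onto the resistance lines.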